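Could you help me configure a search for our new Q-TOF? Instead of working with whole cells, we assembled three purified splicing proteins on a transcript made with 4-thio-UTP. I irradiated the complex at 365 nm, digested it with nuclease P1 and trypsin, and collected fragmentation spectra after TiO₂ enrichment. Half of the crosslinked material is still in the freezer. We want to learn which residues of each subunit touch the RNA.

Enter +385.9916 Da (C9H12N2O11P2) as an adduct before anything else. This is 4-thio-UMP that has lost H₂S and carries an additional HPO₃. Put the expected monophosphate, +306.0253 Da (C9H11N2O8P), next to it. Because P1 leaves 5′-monophosphates, people tend to allow just one phosphate per nucleotide, yet the diphosphate can be the largest class from this preparation. Changing the analyser is no reason to drop it, and intact dinucleotide masses will not find it.

Next, run a wide pilot. Include the monophosphate extended by C (+611.0666 Da), U (+612.0506 Da), A (+635.0778 Da) or G (+651.0727 Da), with variants carrying extra HPO₃ (+79.9663 Da) or retaining H₂S (+33.9877 Da). Discard additions without convincing spectra, as they invite false matches.

Make the adducts cleavable. Try fragment remnant lists drawn from the whole adduct, its phosphate-loss products, the base (+94.0167 Da) and no remnant. Use whichever yields the most spectrum matches at 1% false discovery rate on your Q-TOF. Permit attachment to every residue and at least two missed cleavages, since most crosslinked peptides are incompletely cut, especially those linked through lysine or arginine.

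Keep protein phosphorylation switched off in this search. However, a phosphopeptide plus monophosphate has the same mass as a plain peptide plus diphosphate, so look for several ions showing that serines, threonines and tyrosines are unphosphorylated.

Use your frozen material for a lambda phosphatase control. The enzyme strips proteins but works poorly on nucleotides, so true diphosphate adducts should persist. Verify through a separate search that any ordinary phosphopeptides decline, adding a phosphoprotein standard if you have none. If the diphosphate matches also go, suspect phosphopeptides. Each site still needs its own fragment evidence.

Finally, tabulate your adduct frequencies. The diphosphate's origin is unproven, and its dominance is known only from limited yeast work, so your ranking may differ.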